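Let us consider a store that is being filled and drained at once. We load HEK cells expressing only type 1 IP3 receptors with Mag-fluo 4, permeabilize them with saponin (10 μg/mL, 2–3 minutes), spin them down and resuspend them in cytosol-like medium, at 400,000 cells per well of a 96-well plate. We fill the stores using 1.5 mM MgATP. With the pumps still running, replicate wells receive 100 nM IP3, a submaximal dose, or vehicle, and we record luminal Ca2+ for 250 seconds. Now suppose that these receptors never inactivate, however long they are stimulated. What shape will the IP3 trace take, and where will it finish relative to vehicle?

Let's draw the store with one arrow in, for SERCA, and two out, for basal leak and IP3 receptors. Once it is loaded, pumping balances leak. Adding IP3 opens an extra route, so luminal Ca2+ falls. As it falls, the gradient driving efflux shrinks, while the pumps keep working and are less restrained by luminal Ca2+. We therefore reach a new balance with the receptors still active.

Now we check what else our ingredients do. Saponin can damage internal membranes, but this brief, mild exposure favours the cholesterol-rich plasma membrane, and any added leak is shared by the vehicle wells. MgATP fuels the pumps, while ATP also sensitizes the receptors, which changes the depth of the fall. The buffered medium damps feedback from released Ca2+, and Mag-fluo 4 adds some luminal buffering and may compress the top of the signal. None of these removes the balance point.

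The cells also bring enzymes that could destroy IP3, with Mg2+ supporting their activity. Permeabilizing and spinning discards most soluble enzyme, although some membrane-bound 5-phosphatase will remain. Our 400,000 cells amount to roughly a microlitre, so in a typical well that residue is diluted about a hundredfold relative to cytoplasm. It would have to remove a substantial share of the whole well's IP3 in about four minutes to reshape the trace. Modest loss is more likely, giving at most a slight late upward drift as the stores refill.

We expect a fall that is fastest at first and then curves towards a plateau, finishing below the roughly flat vehicle trace but above fully emptied stores. Pumping balances release at that plateau, so levelling off needs no inactivation. To test for inactivation, we would block SERCA after loading and ask whether IP3-evoked release still stops while releasable Ca2+ remains.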